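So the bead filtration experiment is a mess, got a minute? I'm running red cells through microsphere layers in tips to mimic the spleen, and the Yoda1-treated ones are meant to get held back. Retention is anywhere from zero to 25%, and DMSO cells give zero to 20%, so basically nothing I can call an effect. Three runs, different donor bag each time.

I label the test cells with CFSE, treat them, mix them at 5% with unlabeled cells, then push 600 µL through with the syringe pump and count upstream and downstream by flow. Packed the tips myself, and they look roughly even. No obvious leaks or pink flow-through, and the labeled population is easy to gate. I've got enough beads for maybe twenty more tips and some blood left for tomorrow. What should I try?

I'd suspect the tips first, since even-looking beds can channel. Spend six tomorrow on one bag: three with untreated cells and three with cells stiffened at 50°C for 20 minutes. Resuspend the beads before each pour, keep the beds equally deep, wet and bubble-free, and collect the whole rinse.

You want untreated retention below roughly 10% and most heated cells retained. If heated cells pass or replicates scatter, fix the packing. If untreated cells consistently stick, try fresher blood.

If that works, run four DMSO and four Yoda1 tips, keeping six spare. Try 5 µM for 15 minutes in buffered saline with 2 mM calcium, filtering at a fixed, short interval after mixing because the effect may fade. Avoid RPMI/Albumax for this short treatment: dehydration there can take about six hours, at least at 1 µM, probably because calcium is low. Check osmotic fragility first, so you don't spend tips on cells that haven't dehydrated.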